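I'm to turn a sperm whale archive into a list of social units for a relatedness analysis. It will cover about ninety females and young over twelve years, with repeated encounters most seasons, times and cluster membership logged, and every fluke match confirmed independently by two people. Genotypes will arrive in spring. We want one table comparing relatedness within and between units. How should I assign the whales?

Mistaken identity is the obvious worry, but independent confirmation of every match deals with that reasonably well.

The harder demand is making one table out of twelve years of relationships. If I retain every connection that ever qualifies, groups that slowly converge become indistinguishable from groups that were always one.

The customary rule, identification within two hours in at least two years, works in just that way. It could join two families well before they became regular companions. Their cross-pairs would then count as unit mates, probably lowering my within-unit relatedness and understating how much kinship matters.

I'll therefore use that rule, blind to genotypes, only for a draft. Its links pile up, so finding no single bridge won't clear a unit. Within each, I'll calculate daily half-weight indices for every well-observed year and look for modularity above about 0.3. Counts of days together and apart will show the trend. Fluctuation means one unit with labelled modules, while a sustained rise to near-constant company means two original units with a recorded merger. That boundary has no validated cutoff, so I'll report relatedness both pooled and split.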